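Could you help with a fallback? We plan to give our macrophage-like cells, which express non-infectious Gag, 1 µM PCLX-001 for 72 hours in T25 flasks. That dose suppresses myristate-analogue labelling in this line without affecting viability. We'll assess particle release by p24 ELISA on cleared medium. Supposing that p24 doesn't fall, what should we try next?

People would first suspect inactive drug, but your labelling rules that out.

Consider instead that you're reading a sum as though it had one term. A second term can grow enough to hide a fall in the first. Rehydration scores do this: drink minus urine includes water lost in stool, so a poorly absorbed milk drink looks better than it is.

Your second term is probably soluble, unassembled Gag, which could make a complete block look like failure. In these cells, inhibiting myristoylation can lift supernatant p24 about threefold while particles become undetectable.

Don't increase the dose, since 2 µM can be toxic. Take medium cleared at 3,000 g for 10 minutes and pellet it through 20% sucrose (roughly 120,000 g, one hour, 4°C). Blot equal proportions beside cell lysates. Against vehicle, a lost pellet band with steady cellular Gag points to blocked assembly, however high the ELISA reads.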